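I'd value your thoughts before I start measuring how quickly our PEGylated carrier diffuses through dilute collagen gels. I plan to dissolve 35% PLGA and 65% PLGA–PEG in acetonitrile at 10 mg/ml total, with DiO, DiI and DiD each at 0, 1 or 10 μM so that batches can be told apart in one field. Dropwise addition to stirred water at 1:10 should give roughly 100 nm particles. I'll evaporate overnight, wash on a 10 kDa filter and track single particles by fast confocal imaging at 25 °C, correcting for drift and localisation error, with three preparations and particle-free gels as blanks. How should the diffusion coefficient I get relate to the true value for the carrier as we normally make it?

Let's start with whether labelling changes the particle, since these dyes are cationic lipids and could alter its size or its attraction to collagen. At roughly 1,000 g/mol, 10 μM dye is 0.01 mg/ml against 10 mg/ml polymer. That gives us about 0.1% by mass per dye, or 0.3% with all three at maximum. Diffusion scales inversely with diameter, so a 10% error needs roughly a 10% size change, or appreciable new sticking. The added volume changes diameter by only about 0.1%, and such a small loading is unlikely to shift nanoprecipitation much. The dye should sit mostly in the PLGA, beneath a PEG layer whose chains greatly outnumber it, so we expect little change in adhesion.

Next we can ask whether we will see a representative population. A 100 nm particle weighs roughly 6 × 10⁻¹⁶ g, giving us about 40 molecules of a dye at 1 μM and 400 at 10 μM, if most is incorporated. Stokes–Einstein gives about 5 μm²/s in water at 25 °C, so a particle moves roughly 0.3 μm per axis in 10 ms. That is workable with fast imaging and sparse particles. The dimmest batches could favour larger, slower particles, but with a reasonably narrow size distribution this should be a modest effect. Comparing the 1 and 10 μM batches will show it, and the completely undyed combination will of course be invisible.

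We should therefore expect the measured coefficient to approximate the true value for your normal carrier in the same gel at 25 °C, within preparation and tracking uncertainty, with no dye correction needed. For roughly 100 nm PEGylated particles in dilute collagen, whose pores are typically far larger, that probably means a few μm²/s, at or somewhat below the value in water.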